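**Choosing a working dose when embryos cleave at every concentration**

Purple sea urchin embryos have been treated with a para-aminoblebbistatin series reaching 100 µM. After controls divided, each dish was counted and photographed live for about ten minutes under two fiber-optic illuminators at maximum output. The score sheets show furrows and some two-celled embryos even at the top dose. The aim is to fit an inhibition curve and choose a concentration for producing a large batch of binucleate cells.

**Likely cause**

Counting may have released the arrest. The drug is described as photostable, yet 5–7 minutes of intense white light can reverse a 100 µM block without any change of medium. Arrested embryos already have contractile proteins at the equator, which probably explains why they furrow so quickly. Fitting these counts could understate potency and lead you to use more drug than necessary.

**Remedy**

Repeat the series with the cultures protected from light until fixation.

1. Prepare each concentration in calcium-free seawater, vortexing rapidly as you add stock. Include a solvent control.
2. Begin treatment roughly 60 minutes before first cleavage at 10–15°C.
3. Put all treated dishes in a dark incubator. This is the most important change.
4. Track cleavage in the control. If you must inspect a treated dish, remove 200–300 µL, look quickly in dim transmitted light, and throw that sample away.
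5. Once controls have finished dividing, fix all doses at the same age in low light.
6. Score furrowing and completed division separately. Do not count elongation, flattening or slight constriction as escape.
7. Fit completed division against concentration. Expect 100 µM to hold, whereas 50 µM permits substantial furrows that mostly fail.
8. Grow the large batch in darkness too, and collect it when samples show two nuclei. Nuclear cycles continue, so it cannot wait indefinitely.

**Confirmation**

Take two samples from an arrested 100 µM culture. Give one the original lighting for 5–7 minutes and leave the other covered, monitoring and matching their temperatures. Furrowing confined to the lit sample implicates the counting procedure.

This local check is worthwhile because the evidence is qualitative. The effective wavelengths and minimum exposure are unknown, inactivation of the drug is inferred, and heating may contribute.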